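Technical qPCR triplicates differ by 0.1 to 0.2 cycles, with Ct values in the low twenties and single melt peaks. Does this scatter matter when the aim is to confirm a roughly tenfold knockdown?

No, that scatter doesn't matter. A spread of 0.1 to 0.2 cycles is good technical reproducibility and corresponds to about 7 to 15% in template amount. A tenfold knockdown shifts the target by about 3.3 cycles, so the effect is far larger than the noise. Your Ct values are in a reliable range, and single melt peaks support specific amplification, so there is no reason to rerun the plate.

To finish the analysis:

1. Average each triplicate and subtract the reference gene Ct from the target Ct to get delta Ct. The reference should stay within about half a cycle across conditions at equal RNA input.
2. Subtract the negative control's delta Ct from the knockdown's, then raise 2 to the negative of that value. A difference of 3.3 means about 10% remains, assuming both primer pairs are close to 100% efficient.
3. Use three independent experiments for error bars, and run statistics on the delta Ct values. Technical triplicates count as a single measurement.

Even an error of 0.2 cycles either way would only move a 90% knockdown to about 89 or 91%. If your next experiment depends on losing the protein, add a western blot, since a stable protein can persist well after its mRNA has dropped.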